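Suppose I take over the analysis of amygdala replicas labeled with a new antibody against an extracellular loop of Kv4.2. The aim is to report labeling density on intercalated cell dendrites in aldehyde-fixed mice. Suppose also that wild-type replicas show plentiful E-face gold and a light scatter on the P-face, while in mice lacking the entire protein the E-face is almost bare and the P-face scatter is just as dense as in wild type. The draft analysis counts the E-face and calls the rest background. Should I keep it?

I hesitate before dismissing P-face gold because of K57/1. That monoclonal was also raised against a predicted extracellular loop of Kv4.2, yet in aldehyde-fixed rodent intercalated neurons it specifically labels the cytoplasmic side, which means the P-face in replicas. Such labeling earns a place in the counts when it disappears with the protein and agrees with an antibody to another part of the channel.

My P-face scatter would fail the first requirement. It is equally dense in animals with no Kv4.2, so whatever produces it, it isn't reporting Kv4.2. The E-face gold does depend on the channel, and it sits where the immunogen predicts. Both faces have been examined, and the behavior of a different antibody gives me no reason to overrule them.

I'll keep the draft analysis. For each wild-type animal, I'll divide E-face particles by the E-face area sampled and subtract the knockout E-face density. The P-face scatter goes into the report as background.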